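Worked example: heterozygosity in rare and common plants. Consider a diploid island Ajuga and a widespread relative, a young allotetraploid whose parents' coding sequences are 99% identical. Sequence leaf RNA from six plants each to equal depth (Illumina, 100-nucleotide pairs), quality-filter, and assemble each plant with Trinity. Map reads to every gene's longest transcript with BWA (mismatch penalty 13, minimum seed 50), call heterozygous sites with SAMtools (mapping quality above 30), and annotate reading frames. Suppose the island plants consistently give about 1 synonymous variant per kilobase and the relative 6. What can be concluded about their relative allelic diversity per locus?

Let's follow one gene from leaf to variant count. In the diploid, we extract RNA from two alleles at one locus. In the allotetraploid, we extract it from up to four copies at two loci, one locus from each parent. Silent copies drop out here, but in a young polyploid we expect both homeologs of most genes to be expressed. Quality filtering keeps reads from both.

Next we assemble. At 99% identity, the homeologs share long identical stretches, so Trinity will usually collapse them or report them as isoforms of one gene. Keeping the longest transcript then discards any alternative, leaving both loci with one reference.

Could strict mapping shed the other copy's reads? A 100-nucleotide read carries about one difference on average. With one mismatch, it still contains a 50-base exact seed and scores about 86, so it maps comfortably. We lose some reads with several differences, but most survive. Mapping quality doesn't help, because the competing copy is absent from the reference and the placement looks unique. SAMtools then sees two bases at a site and calls a heterozygote, even if each locus is perfectly homozygous.

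Is that enough to matter? Parental divergence supplies about 10 differences per coding kilobase. If roughly half or more are synonymous, we get roughly 5 to 7 per kilobase, and more if we count per synonymous site. Unequal expression and lost reads trim this, but it is comparable to the whole observed gap of 5. Fixed differences would also recur consistently in all six plants.

So we cannot conclude that the relative has sixfold, or even greater, allelic diversity per locus. Much of its count is probably divergence between subgenomes, and its true heterozygosity could be higher, similar or lower. We should flag sites heterozygous in all six plants, assign reads to subgenomes using parental sequences or a phased genome, and compare diversity within each subgenome with the diploid's.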